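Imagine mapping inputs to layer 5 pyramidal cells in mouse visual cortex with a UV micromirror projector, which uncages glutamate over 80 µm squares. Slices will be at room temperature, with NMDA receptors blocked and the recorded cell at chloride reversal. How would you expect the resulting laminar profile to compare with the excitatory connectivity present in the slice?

Each square contains both senders and the cells that inhibit them. Exciting such a mixture gives the quicker group a chance to shut down the slower, whose connections then go unseen.

With laser uncaging in somatosensory cortex, parvalbumin (PV) interneurons are the quicker group, and apparently block some excitatory spikes. The projector is no more selective, so I would suspect a profile that is too low and unevenly so, making some layers seem less connected than they are. The size and pattern in visual cortex cannot be deduced.

To find out, express halorhodopsin in PV cells and silence them with 593 nm light from 7 ms before until 60 ms after each brief flash. This avoids the epileptiform effects of GABA-A blockade. Confirm that PV spikes disappear, then map each cell both ways. Layers with concealed input should gain under light, and the silenced profile is then the better estimate.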